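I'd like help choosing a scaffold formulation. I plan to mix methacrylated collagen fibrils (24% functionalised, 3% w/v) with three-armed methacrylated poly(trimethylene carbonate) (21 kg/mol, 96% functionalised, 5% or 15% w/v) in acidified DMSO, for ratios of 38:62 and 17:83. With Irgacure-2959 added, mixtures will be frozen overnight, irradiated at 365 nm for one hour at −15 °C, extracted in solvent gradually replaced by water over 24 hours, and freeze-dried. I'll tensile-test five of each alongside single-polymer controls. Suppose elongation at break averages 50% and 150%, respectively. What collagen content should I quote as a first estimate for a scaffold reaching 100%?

Let's put the two points on the board: 38% collagen gives 50% elongation, and 17% gives 150%. A straight line reaches 100% at 27.5% collagen. Before trusting that, we should ask what the processing does to each mixture.

The acidified DMSO disperses the collagen, but it also freezes, concentrating both polymers and the initiator between its crystals. That helps cross-linking, although the crystals scatter light. Extraction then removes anything unattached, so could we lose one polymer preferentially? With 96% of its ends functionalised, almost every three-armed chain has at least two reactive groups and needs only one to be retained. The collagen is already fibrillar and carries many methacrylates per molecule. After an hour's irradiation, modest losses seem likelier than wholesale washout. Even losing a tenth of the synthetic polymer would move 27.5% collagen only to about 30%. Also, our two measurements already include any such loss, so a recipe interpolated between them remains useful unless retention changes abruptly.

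The frozen solvent also templates the pores, and our mixtures contain 8% and 18% total solids. We are therefore changing porosity along with composition, while water exchange and freeze-drying may shrink the networks differently. That could bend the curve and prevents us from crediting collagen alone, but an intermediate recipe should still give intermediate behaviour. Interpolating the logarithm of elongation gives about 25% collagen, and interpolating the synthetic polymer concentration gives about 23%. Those shifts are tolerable for a first estimate.

We should quote roughly 27% collagen by weight of polymer in the feed, with the mid-twenties to about 30% as a rough working range. That means keeping collagen at 3% w/v and using about 8% w/v poly(trimethylene carbonate). We would process it identically and test it in the same hydration state as the other two, since water strongly affects collagen's extensibility.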